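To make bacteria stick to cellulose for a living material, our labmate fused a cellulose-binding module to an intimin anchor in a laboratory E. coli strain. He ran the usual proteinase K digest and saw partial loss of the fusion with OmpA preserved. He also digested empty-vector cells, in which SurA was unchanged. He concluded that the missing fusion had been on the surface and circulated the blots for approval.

The SurA measurement comes from the wrong cells. An empty-vector culture cannot show whether making the fusion opens the envelope to protease. That leaves OmpA as the only control in the expressing culture, and OmpA can look nearly untouched while SurA drops by almost half. These blots therefore leave the module's location unresolved.

He needs to measure SurA in the very lysates used for the fusion. Dividing each digested band by its mock partner gives F for the fusion and S for SurA. If replicates cannot distinguish them, internal digestion could explain everything. If F falls well below S, exposure is supported, and 1 − F/S offers a crude figure. That formula has not been validated and treats internal fusion as being lost just like SurA. With a low S, he should skip the figure and try an hour of digestion on ice.

The concern comes from a small set of autotransporter fusions, so intimin may behave differently. Approval should await this check and surface staining of unpermeabilized cells beside displayed and periplasmic controls.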